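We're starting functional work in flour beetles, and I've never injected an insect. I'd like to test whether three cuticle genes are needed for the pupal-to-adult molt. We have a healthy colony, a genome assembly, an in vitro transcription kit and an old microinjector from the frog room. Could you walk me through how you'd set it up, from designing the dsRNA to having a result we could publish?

I'd inject pupae less than a day old, which bypasses earlier molts. Tribolium RNAi is systemic, so placement is forgiving.

Choose two nonoverlapping 300 to 500 bp fragments per gene, avoiding matches of 19 bases or more elsewhere, especially in cuticle paralogs. Amplify from pupal cDNA with T7 promoters on both primers, transcribe, treat with DNase, purify, anneal and check on a gel.

Stick pupae to a slide with double-sided tape and inject about 0.2 µl at 1 µg/µl laterally between abdominal segments. Your frog injector should work with pulled glass needles, calibrated by measuring droplets in oil. Practice with dyed buffer until about 90% survive. Gently free the pupae and keep them on flour at 30°C.

Use 20 to 30 animals per fragment in three independent rounds, with GFP dsRNA as the negative control and laccase 2, which blocks tanning, as the positive. Check knockdown by qPCR in extra animals after three to four days. Score blind daily for about ten days, photographing normal adults, trapped adults and arrested pupae.

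Matching defects from both fragments, verified knockdown and healthy controls make a publishable result. If nothing happens, inject last-instar larvae in case the protein is made earlier, then combine dsRNAs to test redundancy.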